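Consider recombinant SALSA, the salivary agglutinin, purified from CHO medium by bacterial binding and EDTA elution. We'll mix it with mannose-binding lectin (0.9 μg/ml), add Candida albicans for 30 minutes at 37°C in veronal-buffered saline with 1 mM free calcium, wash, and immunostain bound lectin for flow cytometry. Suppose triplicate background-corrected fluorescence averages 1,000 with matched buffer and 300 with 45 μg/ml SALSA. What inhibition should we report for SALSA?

Taken at face value, a fall from 1,000 to 300 means that SALSA inhibits lectin binding by 70%. Because mannose-binding lectin needs calcium to bind yeast mannan, we should consider whether EDTA carried over from the elution could produce the same fall. To do so, it would have to remove most of the available calcium, and do so only in the SALSA tubes. Here, however, the assay contains 1 mM free calcium, which is enough to support binding, and we are comparing against matched buffer, so any effect of the elution buffer is already included in the control value of 1,000. Chelation therefore does not explain the difference.

Both readings are already background-corrected, so we calculate inhibition directly as 100 × (1 − 300/1,000) and give the variation among the triplicates alongside it. The straightforward reading holds, and we report that SALSA at 45 μg/ml inhibited the binding of 0.9 μg/ml mannose-binding lectin to C. albicans by 70% relative to matched buffer under these conditions.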